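A biochemist would naturally assume that an hour is ample for a protein to bind heme. Yet a TANGO2-family protein can take several hours to show the telltale absorbance peak, possibly because it prefers reduced heme to the oxidised form supplied. A wait suited to quick binders makes a slow one look inert.

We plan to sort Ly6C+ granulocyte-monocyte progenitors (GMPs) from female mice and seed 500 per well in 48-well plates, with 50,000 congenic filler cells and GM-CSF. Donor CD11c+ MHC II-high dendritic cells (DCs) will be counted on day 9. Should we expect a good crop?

This endpoint also comes from quicker performers, so output that is merely pending will be scored as missing. Day 9 is our early scan and Ly6C+ GMPs are our slow binder: expect scarce DCs from a culture that may be perfectly sound. A reducing agent hastens the heme signal, but extra GM-CSF reportedly offers no such shortcut.

The progenitor sets the date. DCs from monocyte-dendritic cell progenitors peak by about day 7, whereas those from GMPs, including Ly6C+ ones, peak after the second week.

1. Schedule three weeks of culture.
2. Exchange half the medium for fresh GM-CSF medium every three to four days.
3. Collect floating and loosely attached cells between days 16 and 21.
4. Check that the CD16/32 block doesn't mask CD32b, then stain for it. Most donor DCs should be positive.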